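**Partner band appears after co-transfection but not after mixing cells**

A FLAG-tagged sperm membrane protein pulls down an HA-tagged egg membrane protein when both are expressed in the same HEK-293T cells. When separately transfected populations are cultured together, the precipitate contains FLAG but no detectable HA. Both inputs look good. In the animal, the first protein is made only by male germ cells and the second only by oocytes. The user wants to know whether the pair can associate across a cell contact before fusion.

These proteins come from different gametes, so they begin their natural encounter in separate membranes. Mixing singly transfected cells can mislead when a bait normally shares a membrane with its partner and needs that copy to capture another from a neighbour. That possibility calls for bait-plus-partner cells mixed with cells carrying a distinguishable partner. A sperm makes none of this egg protein, however, so separating the two has removed no natural copy. Keep one protein per population and check the ordinary causes of a missing band.

1. Stain intact cells or use surface biotinylation to confirm that each protein reaches the plasma membrane. A strong input band can come from protein trapped inside the cell.
2. Transfect fresh populations separately and mix them about 24 hours later.
3. Plate densely enough for the populations to touch, and culture for 48 hours. This also allows surface proteins to be replaced after trypsinization.
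4. In parallel, mix empty-vector cells with HA cells to measure sticking to the beads, and FLAG cells with empty-vector cells to check antibody cross-reactivity.
5. Grow and lyse some FLAG cells and HA cells separately, then pool the lysates to measure association after lysis.
6. Use the same mild lysis buffer throughout, and include co-transfected cells to show that the precipitation works.
7. Precipitate FLAG and blot inputs and precipitates for both tags. Divide precipitated HA by recovered FLAG.

A ratio above the cross-reactivity and pooled-lysate controls, with a clean no-bait lane, supports association between cells, although it does not prove direct binding. If the band remains absent, report that association between cells was undetected under these conditions. Weak contacts may not survive detergent and washing, so the blank lane does not exclude binding between real gametes.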